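Read an NMR analysis of cocoa butter hastily, and you may report a crystal form that isn't there. The usual fit allows each form one decay shape. That is probably too rigid for the real crystals, so their leftover signal is credited to the absent form.

Crystallographers can likewise find a phantom reaction intermediate. They model an enzyme's product in its relaxed pose, although it still sits as it did just after reacting, and the unexplained electron density looks like a new species. Both times, something was dictated to the model, and the discrepancy came back as a finding.

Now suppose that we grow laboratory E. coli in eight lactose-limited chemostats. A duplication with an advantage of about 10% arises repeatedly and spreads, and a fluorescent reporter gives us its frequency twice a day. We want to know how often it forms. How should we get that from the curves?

We need a model, and what will it dictate? The customary Wright–Fisher model prescribes separate generations, with no nutrient dependence or start-up phase. That schedule is our rigid decay shape, our relaxed pose. The formation rate can soak up its timing errors, so we might announce an unusually unstable locus. And unlike the crystallographer, we may see nothing left over.

For yeast-like chemostat dynamics at this selection strength, Wright–Fisher gets selection right but the rate three to five times too high, even with effective population size matched. For our bacteria, that is grounds for suspicion.

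So fit a simulator that follows nutrient, divisions, washout and mutation from inoculation onward. If you want to keep Wright–Fisher, first give it simulated chemostat curves with known rates near your estimate, then divide your result by the ratio of fitted to true rate.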